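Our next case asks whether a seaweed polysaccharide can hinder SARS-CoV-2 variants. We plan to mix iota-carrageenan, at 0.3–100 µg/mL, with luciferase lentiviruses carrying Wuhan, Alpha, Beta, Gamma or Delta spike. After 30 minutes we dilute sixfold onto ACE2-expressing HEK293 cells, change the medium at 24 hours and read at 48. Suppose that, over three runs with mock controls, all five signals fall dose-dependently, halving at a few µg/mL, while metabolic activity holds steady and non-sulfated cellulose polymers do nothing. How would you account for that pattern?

We would conclude that iota-carrageenan inhibits entry of particles carrying any of the five spikes, with similar potency, most likely by acting as a negatively charged barrier to attachment.

The polymer is a long chain densely covered in sulfate groups. It resembles the heparan sulfate on cell surfaces, which spike uses as an initial foothold before engaging ACE2. During the 30-minute preincubation, each chain can make many weak contacts with positively charged patches on the particles, coating them and hindering their binding to cells. Fewer particles enter, fewer reporter genes are delivered, and luminescence falls with dose. Because this interaction depends on broadly distributed charge, we would not expect the handful of substitutions in each variant to abolish it, as they can abolish the binding of an antibody.

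The controls support this account. Steady metabolic activity argues against a loss of signal from dying cells. The inactive cellulose polymers show that merely adding a large polysaccharide is insufficient, and they point to sulfation as the important feature, although the backbones also differ.

Could the lentiviral surrogate be misleading us? It would matter most if the compound acted on a step the two viruses do not share, such as reverse transcription or integration. A large polyanion has little access to the cytoplasm, however, and is expected to work outside the cell, where our particles use the same spike and ACE2 receptor as SARS-CoV-2. Differences in spike density and cell type may shift the exact half-maximal concentration, but they give us little reason to expect inhibition to vanish. The surrogate suits the entry question we are asking.

We therefore read the five curves as broad inhibition of entry at a few µg/mL, with no sign that Alpha, Beta, Gamma or Delta spike escapes it.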